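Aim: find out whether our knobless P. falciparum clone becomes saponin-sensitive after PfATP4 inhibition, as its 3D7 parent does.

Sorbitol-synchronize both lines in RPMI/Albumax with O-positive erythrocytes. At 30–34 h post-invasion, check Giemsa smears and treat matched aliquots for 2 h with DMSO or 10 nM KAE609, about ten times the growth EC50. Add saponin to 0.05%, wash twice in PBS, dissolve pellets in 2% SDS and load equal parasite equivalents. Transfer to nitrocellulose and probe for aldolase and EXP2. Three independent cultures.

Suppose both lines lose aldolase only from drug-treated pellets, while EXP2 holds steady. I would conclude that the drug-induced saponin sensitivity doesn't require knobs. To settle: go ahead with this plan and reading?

The readout depends on which membranes saponin opens. Normally it permeabilizes the erythrocyte and vacuolar membranes while largely sparing the cholesterol-poor parasite plasma membrane, so aldolase stays in the pellet. If PfATP4 inhibition makes that membrane susceptible, soluble aldolase washes out while membrane-associated EXP2 remains. We should ask what else could produce that pattern.

Losing fragile parasites during the washes, or simply underloading, would lower both proteins, so steady EXP2 argues against those explanations. Overly harsh saponin would also drain aldolase from the matched DMSO pellets. Reduced synthesis is unlikely to remove much of an abundant, existing enzyme in two hours. KAE609 does cause sodium loading and swelling, so we might worry about rupture before saponin is added. However, wholesale rupture is unlikely with this short, low-nanomolar exposure, and the parent's saponin response is already the established reference for the comparison.

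Could the lines differ in ways that spoil that comparison? Stage affects the response, but we have a defined window checked by smears. Sorbitol synchronization depends on the infected cell's permeability pathways, which don't require knobs, so it should work for both lines. There is also no gelatin flotation step that would select against knobless cells. Albumax could influence lipid availability, but both lines share the medium, and the responding parent shows that the conditions support the effect.

We also need the claim to fit the measurement. A blot at one dose and time would not establish identical sensitivity or kinetics. Your conclusion only needs the response to occur in a clone without knobs, and that is what this pattern would show.

Go ahead with the plan and reading as they stand. I am fairly confident that the risk of a misleading result is low, and that this outcome would support drug-induced saponin sensitivity not requiring knobs under these conditions.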